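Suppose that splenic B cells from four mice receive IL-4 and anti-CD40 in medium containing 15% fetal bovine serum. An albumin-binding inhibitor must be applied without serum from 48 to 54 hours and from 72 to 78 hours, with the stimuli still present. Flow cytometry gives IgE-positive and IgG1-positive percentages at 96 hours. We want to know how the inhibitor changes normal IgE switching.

Begin with what produces an IgE-positive cell. IL-4 and CD40 signals drive switching, and glucocorticoids in serum reinforce the IgE response. Call the percentage obtained with uninterrupted serum C.

The treatment windows interrupt the hormone supply, so even vehicle wells fall to a lower percentage, U. Comparing inhibitor with vehicle therefore measures its effect on an already weakened response. IgG1 scarcely changes and gives no warning.

Because the missing ingredient is a steroid, it can be replaced without drug-binding protein. Add corticosterone or dexamethasone during both windows, starting at 100 ng/mL, and call the resulting percentage S. The loss was C − U and the amount regained is S − U, which gives:

Recovery = (S − U) / (C − U).

Measure all three terms within each mouse, without inhibitor and with identical washes and solvent. The starting dose is not optimized and S can exceed C, so try several doses and select recovery near one. Then compare inhibitor with vehicle at that dose. Add steroid-free pairs to ask whether the inhibitor blocks the hormone's contribution.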